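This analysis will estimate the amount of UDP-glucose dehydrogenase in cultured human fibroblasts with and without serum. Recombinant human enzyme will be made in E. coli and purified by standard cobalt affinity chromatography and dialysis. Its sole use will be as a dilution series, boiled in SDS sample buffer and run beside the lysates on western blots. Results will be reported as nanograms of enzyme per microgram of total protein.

A hasty assessment would wrongly reject this calibrator for having had only a routine purification. Human UDP-glucose dehydrogenase from E. coli does retain the inhibitor UDP-4-keto-xylose, which creates a lag and distorts apparent Km values. Preparations for kinetic, binding or structural work therefore normally receive an on-column wash with 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2.

Here, however, the protein is used only after boiling in SDS. The nucleotide is held noncovalently and is released when the protein unfolds, so it cannot alter migration or antibody recognition.

The concentration of the standard will be assigned from stained gel bands against a known protein standard. Every blot will carry the dilution series, and background-subtracted band intensity will be fitted against the mass loaded. Lysates falling outside the linear range will be rerun at a suitable loading. Interpolated amounts will be divided by the total protein in each lane, and the two conditions will be compared across independent cultures.

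The standard will be prepared by the ordinary protocol, with no borate step.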